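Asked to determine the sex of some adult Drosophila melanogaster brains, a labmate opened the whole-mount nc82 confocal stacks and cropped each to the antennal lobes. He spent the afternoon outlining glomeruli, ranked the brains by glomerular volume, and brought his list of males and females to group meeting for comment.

His cropping removed the most telling anatomy. The arch above the central complex, the ring around the mushroom body peduncle, and their lateral junction distinguish the sexes more strongly than glomeruli do. He should reopen the full stacks and inspect those first, followed by the pars intercerebralis region at the dorsal midline. Against depth-matched slices of known sex, all four look visibly bulkier in males, without registration. Practiced eyes should be virtually always right on well-stained brains, though that evidence comes from one laboratory. Scoring fresh, known-sex specimens blind will show whether he is ready.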